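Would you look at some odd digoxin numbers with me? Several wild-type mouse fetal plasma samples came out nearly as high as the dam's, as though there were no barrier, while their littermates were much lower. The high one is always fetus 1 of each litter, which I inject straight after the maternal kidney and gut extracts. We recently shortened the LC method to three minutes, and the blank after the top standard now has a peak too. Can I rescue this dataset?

Probably, yes, provided you have extract or plasma left. This looks like carryover: the high sample always follows concentrated tissue extracts, and your blank now has a peak. The shorter method probably lost too much of its wash.

1. Restore the old gradient, or add two minutes at 95% organic followed by full re-equilibration. Use a strong needle wash, such as equal parts acetonitrile, methanol, isopropanol and water.
2. Inject the top standard and a gut extract, each followed by three blanks. Shrinking peaks support carryover, while steady ones suggest contamination. Aim for a first blank below 20% of your lowest standard's response. If carryover persists, check the needle seat, rotor seal and guard column.
3. Reinject all fetal samples in random order with fresh standards and QCs. Run maternal plasma next and diluted tissue extracts last, with blanks between groups.
4. If fetus 1 now matches its littermates, use the whole rerun. If it stays high, re-extract the plasma and consider maternal blood contamination during collection.

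If nothing is left, exclude every sample that directly followed a high one, whatever its value, and report that rule. Check fetus 2 against later littermates too, since carryover can last several injections. Don't subtract an estimated carryover, because it varies too much. With the litter as your statistical unit, you should lose very little power.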